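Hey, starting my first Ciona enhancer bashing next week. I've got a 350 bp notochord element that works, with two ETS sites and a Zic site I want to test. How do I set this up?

Make point mutations in the full 350 bp element and electroporate each version alongside the wild type. Keep the vector that already works, so the sites are the only variable.

I'd start with six constructs: wild type, each ETS site mutated alone, both together, the Zic mutant, and the basal promoter alone. The double matters because ETS sites can cover for each other. Change two or three core bases without altering spacing, and check that you haven't created a new site or hit an overlapping one. At this size, ordering synthetic fragments is easiest. Order now, and spend next week practising with the wild type.

For each run, assuming Ciona robusta:

- Fertilise and dechorionate one batch of eggs, and electroporate well before first cleavage, about 20 to 30 minutes after fertilisation. Use coated dishes and pipettes, because naked eggs stick and burst.
- Mix about 50 µg of reporter in 100 µl water with 400 µl of 0.96 M mannitol, then add 200 µl of eggs in seawater. In a 4 mm cuvette, 50 V for 16 ms is a common square-wave starting point.
- Include 10 to 20 µg of a Brachyury reporter in another colour. Uptake is mosaic, and this shows which notochord cells received DNA.
- Grow at 18°C to mid tailbud, roughly 10 to 12 hours, then fix.

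Score 50 to 100 well-formed, marker-positive embryos per construct, blind, in each of three batches. Record the fraction with notochord signal, its strength at fixed exposure, and any ectopic expression. Mesenchyme signal is common background, so compare it with the basal promoter control.

If a mutation abolishes activity, confirm it with a different substitution, and truncate past the site before calling it required. Should the truncation still work, the substitutions may be disrupting a local complex that disables the rest, or you may have cut off a repressor along with a real activator. To separate these, invert about 50 bp around the site, with and without the mutation, and mutate neighbouring sites, alone and with it. Rescue by inversion suggests disruption, and rescue by a neighbouring mutation suggests a repressor.

If the original mutations change nothing, reduce the DNA, since a strong reporter can hide partial losses, then look for additional weak ETS sites. If even the wild-type embryos are malformed, keep an unelectroporated dish: deformities there point to dechorionation or poor eggs, while healthy embryos mean you should lower the DNA or voltage.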